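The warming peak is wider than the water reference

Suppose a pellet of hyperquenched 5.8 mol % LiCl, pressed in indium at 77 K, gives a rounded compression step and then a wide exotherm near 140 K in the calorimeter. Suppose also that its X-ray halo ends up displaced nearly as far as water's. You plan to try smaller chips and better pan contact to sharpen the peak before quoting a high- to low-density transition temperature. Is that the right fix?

A broad exotherm is normal for this glass. Despite its waterlike signals, it appears to relax continuously, and a tidier peak would not establish a transition. Because experience differs from lab to lab, test your batch as follows.

1. Take the compressed glass and a pure water control to 175 K at 1.9 GPa. Lower the pressure to 0.15 GPa at 140 K, then quench to 77 K. This exposes the dense state's own glass transition, which an unannealed pellet may not show.
2. Compare first heatings at 30 K/min and ambient pressure. Relaxation is favored if water has a separate step near 120 K and your sample has only one large step. Do not substitute a rescan, where even polyamorphic LiCl made by pressure-amorphizing frozen solution can show a large 140 K step.
3. Watch the halo during warming. Water's jumps and is briefly double. Overlapping halos can pass for smooth drift, so accept drift only with matching calorimetry.

Quote a polyamorphic temperature if the dense and expanded states have different glass transitions. If the lower one is gone and the halo drifts, attribute the peak to probable relaxation.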